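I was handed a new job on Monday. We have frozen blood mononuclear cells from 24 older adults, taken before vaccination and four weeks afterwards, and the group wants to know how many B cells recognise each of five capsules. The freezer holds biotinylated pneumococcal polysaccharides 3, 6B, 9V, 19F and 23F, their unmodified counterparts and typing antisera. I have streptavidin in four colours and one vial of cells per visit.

My first question is whether anything other than the B cell receptor will hold these probes. That happens with sialylated capsules, such as those of group B Streptococcus, which appear to attach to Siglecs on some B cells. Dump channels, decoys and two-colour gates all let those cells through, so such probes call for an anti-Siglec-9 block.

My five capsules are pneumococcal, and none contains sialic acid. There is nothing for that block to prevent, so I will stain in the ordinary way.

1. Four colours make 4 × 3 / 2 = 6 pairs. I will give each serotype its own pair and leave the sixth empty.
2. I will build each colour separately, adding streptavidin gradually until there are four moles of polysaccharide per mole of streptavidin. I will quench with 28 µM biotin and spin out aggregates at 2,500 × g for five minutes before use.
3. The cells get viability dye and Fc block in PBS for 20 minutes on ice, followed by a wash in PBS with 0.5% BSA and 2 mM EDTA.
4. Surface antibodies, including the dump markers, go on for 20 minutes on ice, and I wash again.
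5. After setting aside a no-multimer control, I will stain the rest with probes at about 5 µg/mL for 30 minutes on ice and wash.
6. I will count live B cells that show their assigned two colours and neither of the others, listing cross-reactive cells separately.

Before thawing anything precious, I should confirm that antiserum-coated beads pick up only the matching probe. On spare cells, 30 minutes with unmodified polysaccharide at 100 µg/mL should reduce only the matching population, and a different serotype should leave it alone. The empty pair will give me my detection limit. Then I can compare each donor's two visits directly.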